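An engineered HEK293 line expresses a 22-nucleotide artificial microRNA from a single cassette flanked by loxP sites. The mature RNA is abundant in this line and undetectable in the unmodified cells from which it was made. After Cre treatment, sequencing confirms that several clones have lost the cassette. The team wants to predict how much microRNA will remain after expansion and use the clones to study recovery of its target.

A hasty prediction that some RNA must survive from genomic repeats would invent a source that these cells lack.

An assay for a mature sequence adds together every source. If the targeted locus supplies A and all others supply B, the signal is A + B before deletion and B afterwards, assuming B stays constant. The surviving fraction is therefore B/(A + B).

B can be overlooked when a short RNA was annotated on an assembly missing most ribosomal DNA. Human miR-1275 and miR-4466 match both chromosome 6 and transcribed ribosomal repeats, for instance. Searching a complete assembly reveals such candidates, but transcription alone does not show that B exceeds zero. Evidence varies between laboratories, so B has to be measured in the cells concerned.

Here the unmodified cells provide that measurement. They carry the ribosomal repeats and every other native locus, yet make no detectable product. B is effectively zero, and so is the predicted fraction. Confirm loss by routine RT-qPCR once existing RNA has cleared, and proceed with the recovery experiment.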